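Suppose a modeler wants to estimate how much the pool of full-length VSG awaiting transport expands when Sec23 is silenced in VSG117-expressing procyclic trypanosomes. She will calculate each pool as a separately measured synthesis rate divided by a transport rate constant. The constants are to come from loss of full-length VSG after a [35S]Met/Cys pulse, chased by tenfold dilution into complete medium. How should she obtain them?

The chase relies on dilution alone, which in this line leaves labeled VSG increasing for some 30 minutes. Let F be labeled full-length VSG, k its first-order transport constant, and a(t) the rate at which additional signal enters the band. Then

dF/dt = a(t) − kF.

Dividing by −F gives the apparent rate constant:

k(apparent) = k − a(t)/F.

While a(t) is positive, loss is masked and k is underestimated. For synthesis rate S, the steady-state pool is P = S/k, so P is inflated. The errors need not cancel between cultures, because their k and a(t)/F can differ.

If a(t) represents continuing translation, which is the leading interpretation, it is the very term that a translation inhibitor eliminates. In practice, cycloheximide added at the chase's outset does remove the masking, allowing a fit to

F(t) = F(0)exp(−kt).

She should therefore dilute both control and silenced cells into cycloheximide, ordinarily 10–100 µg/mL, confirm that early VSG totals from cells plus medium show no gain, and calculate both pools from those fitted constants.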